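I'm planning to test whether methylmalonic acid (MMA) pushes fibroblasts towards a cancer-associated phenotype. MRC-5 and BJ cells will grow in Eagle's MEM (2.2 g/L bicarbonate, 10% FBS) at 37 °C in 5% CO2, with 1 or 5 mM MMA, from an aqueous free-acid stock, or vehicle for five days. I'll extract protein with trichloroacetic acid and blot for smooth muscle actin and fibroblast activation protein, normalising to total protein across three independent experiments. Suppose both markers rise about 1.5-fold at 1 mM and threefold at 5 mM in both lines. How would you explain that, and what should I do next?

Smooth muscle actin and fibroblast activation protein rising together, with dose and in two lines, is the pattern expected of fibroblast activation. Normalising to total protein makes a simple difference in cell number or precipitation yield an unlikely explanation.

The main alternative is that the free acid acts by lowering pH. MMA releases two protons per molecule, and 2.2 g/L bicarbonate is about 26 mM. Once the generated CO2 has equilibrated with the incubator, 1 mM MMA leaves about 24 mM bicarbonate and 5 mM leaves about 16 mM. The resulting falls are roughly 0.03–0.04 and 0.2 pH units, taking the medium from about 7.4 to 7.2 at the higher dose. Any sharper dip on addition is transient and can be avoided by equilibrating the medium first.

For acidity to explain the result, a change of a few hundredths of a unit, smaller than normal drift during culture, would have to raise both markers by half. That is implausible. The change at 5 mM could contribute a little, but it remains far milder than the acidity usually needed to activate latent TGF-β and is unlikely to produce a threefold rise. The osmotic change is only a few milliosmoles and is also negligible.

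The likeliest explanation is therefore that MMA itself drives a dose-dependent shift towards an activated, cancer-associated-like state. The next step is to test mechanism and function: measure SMAD2/3 phosphorylation, see whether a TGF-β receptor inhibitor or an antioxidant blocks marker induction, and assay collagen gel contraction and the effect of conditioned medium on tumour cell invasion. Including neutralised MMA in those experiments will cheaply establish whether pH adds anything at 5 mM.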